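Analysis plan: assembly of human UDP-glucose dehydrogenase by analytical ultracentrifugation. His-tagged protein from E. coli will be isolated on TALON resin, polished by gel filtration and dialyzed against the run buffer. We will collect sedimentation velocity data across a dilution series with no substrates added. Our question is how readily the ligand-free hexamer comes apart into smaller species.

Adding no ligand does not make this sample ligand-free. Standard preparations retain UDP-4-keto-xylose on most subunits, even after gel filtration. This inhibitor, which also causes the enzyme's kinetic lag, holds it in an inactive hexamer, so we would overestimate the stability of the assembly.

Before elution, the column will therefore receive 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, free of glycerol, until the nucleotide peak at 260 nm is over.

To document occupancy, we will scan imidazole-free protein at about 7 mg/mL in a short-path cuvette. We will boil that aliquot for one minute, cool it, centrifuge it and scan the supernatant. With matching path lengths:

Nucleotide per subunit = (supernatant A262 / 9,820) ÷ ((original A280 − supernatant A280) / 50,600).

The value should be near zero, and if nucleotide remains we will first try a longer wash.

We expect the stripped hexamer to dissociate more readily, so a larger share of smaller species will not in itself be read as damage. We will report ligand-free assembly from the stripped protein only.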